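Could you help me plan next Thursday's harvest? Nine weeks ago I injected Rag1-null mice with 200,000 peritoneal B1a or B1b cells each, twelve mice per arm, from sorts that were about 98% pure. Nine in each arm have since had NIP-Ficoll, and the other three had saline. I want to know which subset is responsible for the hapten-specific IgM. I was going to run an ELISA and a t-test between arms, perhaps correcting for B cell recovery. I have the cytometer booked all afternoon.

Nine weeks in an empty host is long enough for even a 98% pure B1a graft to become a mixture, whereas B1b grafts tend to stay mostly B1b. Both arms could then respond through CD5-negative cells, and your t-test would miss the difference, with or without your correction. Your priority is to get two subset counts to pair with every titer.

1. Take serum and a peritoneal lavage from each mouse under one identifier, and count the live cells.

2. Select CD19-positive, IgM-high, IgD-low, CD43-positive, CD23-negative events. Only then separate them by CD5, using a fluorescence-minus-one control and cells from an intact wild-type mouse.

3. For both subsets, compute number = live lavage cells × fraction of live cells. Chart these by arm before opening the ELISA results.

4. Assay NIP-specific IgM, adding total IgM to confirm that the grafts function.

5. Plot specific IgM against B1a number and then B1b number, colored by arm. Get Spearman coefficients and look within arms, since pooling can create a trend.

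6. If enough mice engraft and the counts aren't strongly correlated, fit log(specific IgM) = a + b × log(B1a + 1) + c × log(B1b + 1), and compare b with c. With eighteen immunized animals, you may need to stay descriptive.

7. Count splenic antibody-secreting cells and phenotype the saline mice too, because responders move to the spleen and may lose CD5 on activation.

If the grafts kept their identity, go ahead with your t-test. If they mixed and titers track B1b counts in both arms, CD5-negative cells are the likely source, although an equally good fit to total B1 number would point to engraftment. Telling conversion from outgrowth would take congenic or allotype-marked donors.

The evidence behind this is narrow, and other labs' findings go both ways, so use step 3 to see whether it applies to you. I wouldn't extend your conclusion to other antigens or intact mice.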